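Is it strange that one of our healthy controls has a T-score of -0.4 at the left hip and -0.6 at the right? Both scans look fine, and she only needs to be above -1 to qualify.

No, that is entirely ordinary. A difference of 0.2 in T-score is only about 0.025 g/cm², and small differences in anatomy and leg rotation, along with normal measurement variation, commonly produce that much between hips.

Both values are comfortably above -1 and the scans look fine, so she meets your criterion without a repeat. Record both, and use whichever hip your protocol specifies. If it doesn't say, take the lower value for eligibility and apply the same rule to everyone. If she has follow-up scans, compare each hip with its own baseline.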